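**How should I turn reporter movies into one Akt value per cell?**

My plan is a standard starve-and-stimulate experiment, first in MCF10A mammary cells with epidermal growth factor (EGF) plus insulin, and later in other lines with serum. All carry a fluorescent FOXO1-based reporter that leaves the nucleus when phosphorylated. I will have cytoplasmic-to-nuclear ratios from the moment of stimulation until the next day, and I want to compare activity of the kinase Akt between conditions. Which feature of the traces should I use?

**Best answer:** Most people would reach for the height of the first rise. In starved MCF10A cells given EGF plus insulin, however, this reporter takes about an hour to become specific for Akt, so that rise cannot be credited to Akt alone. For those cultures, do the following.

1. Leave at least the first hour out of the score.
2. Titrate two Akt inhibitors, such as MK2206 and ipatasertib, in separate wells, and find the period in which each suppresses the response.
3. Choose a window inside that period, perhaps 8.5–24 hours. Starting this late also avoids the first 4–8 hours or so, when the reporter may saturate and conceal differences.
4. Take each cell's median ratio over the window.

The early problem isn't established for your other lines or for serum. If it carries over, early scores would mislead you there too, but trimming blindly could waste good data. Pretreat starved cells for 30 minutes with vehicle, your working MK2206 dose, or a several-fold higher dose. Stimulate and image every 5–15 minutes for 2–3 hours, alongside wells given medium alone.

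- If medium alone lifts the ratio, correct your handling and repeat.
- If the working dose abolishes the whole early rise, confirm with ipatasertib and keep the early frames.
- If only the higher dose abolishes it, suspect underdosing, and get the same confirmation before keeping them.
- If a rise survives both doses or ipatasertib, start scoring only after it subsides in the inhibited wells. Verify the blockade by measuring phosphorylation of the Akt substrate PRAS40 before blaming another kinase.

Score your EGF-plus-insulin MCF10A cultures late, and let this check set the starting time for each of the others.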